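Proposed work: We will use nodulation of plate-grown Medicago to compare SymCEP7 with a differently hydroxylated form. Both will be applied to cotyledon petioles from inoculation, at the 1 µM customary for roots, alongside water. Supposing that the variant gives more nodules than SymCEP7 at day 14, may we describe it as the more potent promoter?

Assessment: This ranking rests on one concentration, imported from a less direct means of delivery. With fewer losses in transit, such a dose can lie beyond the peak of the response, where a weaker compound may look better.

That is a real risk on petioles, probably because the root endodermis no longer limits entry. Your reference peptide will fall below water, so even an inert variant would beat it and be declared an improvement.

Shoot-applied SymCEP7 promotes at 10 pM to 10 nM, loses its effect at 100 nM, and causes an unexplained reduction and delay at 1 µM. The variant's curve must be measured separately. Test both at every tenfold step from 1 pM to 1 µM, and compare the lowest doses that outperform water, without forcing a monotonic fit. Start both by inoculation: the 48-hour lead used for roots is unnecessary, but a day's lag seems to abolish promotion.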